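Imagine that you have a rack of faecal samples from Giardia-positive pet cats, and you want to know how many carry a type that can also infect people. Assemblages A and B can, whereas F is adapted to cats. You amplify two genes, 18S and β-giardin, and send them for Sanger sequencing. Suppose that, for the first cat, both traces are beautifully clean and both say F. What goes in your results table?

You can write that F is present. Two matching genes are enough for that. But your question was about A and B, and a cat with exactly those traces can give B when you sequence a third gene, glutamate dehydrogenase, or GDH.

Remember that a trace shows you what amplified. The leading explanation for the disagreement is that different assays pick up different assemblages more readily, though luck with a few template molecules could do it too.

So you run all three genes on every sample, however convincing the first two look. You will find GDH frustrating, since only about one cat in five yields a result. It earns its place by finding B that both other genes miss. When genes conflict, repeat them with blanks. Before trusting a negative, check that your assays recover B from known mixtures with F in faecal extract.

For the whole rack, report a minimum frequency. For our first cat, enter "F detected at 18S and β-giardin", and set up the GDH reaction.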